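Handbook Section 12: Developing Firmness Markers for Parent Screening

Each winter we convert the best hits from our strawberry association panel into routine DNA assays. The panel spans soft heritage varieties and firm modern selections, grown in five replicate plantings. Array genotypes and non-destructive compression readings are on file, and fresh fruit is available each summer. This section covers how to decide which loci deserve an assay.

Base the search on separate hand scores for skin and flesh. Compression can miss loci that these scores detect, leaving nothing to convert. It may blend both tissues with berry size and turgor, although the cause is unconfirmed.

1. Hold a joint training session so that everyone uses the scales alike. Skin is rubbed with the thumb and rated from 1, very fragile, to 9, very strong. Flesh is gently squeezed and rated from 1, very soft, to 9, very firm. Never merge the ratings, because an allele can raise one and lower the other.

2. Collect three ripe primary or secondary berries per plot and rate them that day, so that storage does not alter them. Note the assessor and date against each berry.

3. Take compression readings before anyone rubs or squeezes the fruit, which softens it. Treat them as supporting data.

4. For each trait, fit score = genotype + date + assessor + error, with only genotype fixed. This keeps a generous assessor or an unusual day out of the genotype means. Check date, assessor and block with likelihood ratio tests, as date can account for block. Weight the adjusted means by replication.

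5. Compare the methods, because the case for hand scores is not established across sites, seasons or instruments. Compute H² = Vg/(Vg + Ve/r) from genotypic variance, residual variance and replicate count. Also correlate genomic predictions with held-out means in about 100 random 80:20 splits. Compression may replace the ratings only if it does as well on both. Correlation with them does not qualify it.

6. Map each tissue separately, and inspect every candidate's effect on both before ordering an assay. Check whether neighboring hits mark the same locus. If many loci contribute, screen parents by genomic prediction, since a few assays would capture little of the variation.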